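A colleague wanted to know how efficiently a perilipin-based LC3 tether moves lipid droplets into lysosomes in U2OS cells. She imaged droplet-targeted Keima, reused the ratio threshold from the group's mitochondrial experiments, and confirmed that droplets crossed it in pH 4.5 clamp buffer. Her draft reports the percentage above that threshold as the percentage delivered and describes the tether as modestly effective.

That description is premature. Forced lipid uptake may leave lysosomes less acidic, so a successful tether can suppress its own readout. Her clamp bypasses this problem by supplying acid.

She should reset the threshold to the 99th percentile of neutralized droplets, then establish in each condition how many lipid-stained droplets fully enclosed by LAMP1 actually exceed it. If many fail, she should report three-dimensional enclosure counts. She should also compare surface LAMP1 and secreted triglyceride with controls, because droplets expelled by exocytosis escape both counts. Until then, her figure shows only an acidified fraction.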